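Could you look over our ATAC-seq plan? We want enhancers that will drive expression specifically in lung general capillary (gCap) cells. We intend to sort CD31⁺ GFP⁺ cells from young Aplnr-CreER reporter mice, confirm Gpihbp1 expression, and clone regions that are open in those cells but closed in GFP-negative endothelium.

Treat that sort as gCap-enriched, since some peaks could come from labeled arterial or venous cells, which can also express Gpihbp1. Arteries and veins, even large ones, hold approximately 4% of labeled cells in sections. Very small vessels may go uncounted, and sorted purity remains undetermined.

Because you need gCap specificity, trial CD157 exclusion plus Kit-high selection, with fluorescence-minus-one controls. Adopt these gates only if Gja5, Slc6a2 and Amigo2 RNA drop relative to your original population. Then prioritize peaks that persist after refinement, and check enhancer activity in tissue.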